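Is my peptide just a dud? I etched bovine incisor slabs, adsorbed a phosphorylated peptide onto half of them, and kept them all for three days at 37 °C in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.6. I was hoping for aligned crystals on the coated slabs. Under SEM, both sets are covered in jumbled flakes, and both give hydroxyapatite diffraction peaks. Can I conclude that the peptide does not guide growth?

Not yet. Retest it in artificial saliva for about six days. Your buffer is strongly supersaturated, so mineral probably forms spontaneously and piles up on any surface. That can hide a capable template, even with trace fluoride present.

1. Record the saliva's composition. Incubate it without enamel for a day at 37 °C, watching for sediment or rising extinction at 405 nm. If either appears, lower calcium, phosphate or pH and check again.
2. Run coated, uncoated and unmodified-peptide slabs, keeping your buffer as a comparison. You want a medium in which the controls gain little mineral.
3. Change the liquid daily and sample on days three and six.
4. Look in cross-section for aligned crystals continuous with the enamel. Jumbled deposits give hydroxyapatite peaks too.
5. Measure hardness by nanoindentation and calculate recovery as (treated − etched)/(sound − etched).

If only the coated slabs grow a thin ordered layer, incubate longer. This advice rests on one peptide family in vitro, and the precipitation explanation is inferred, so let your side-by-side run decide.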